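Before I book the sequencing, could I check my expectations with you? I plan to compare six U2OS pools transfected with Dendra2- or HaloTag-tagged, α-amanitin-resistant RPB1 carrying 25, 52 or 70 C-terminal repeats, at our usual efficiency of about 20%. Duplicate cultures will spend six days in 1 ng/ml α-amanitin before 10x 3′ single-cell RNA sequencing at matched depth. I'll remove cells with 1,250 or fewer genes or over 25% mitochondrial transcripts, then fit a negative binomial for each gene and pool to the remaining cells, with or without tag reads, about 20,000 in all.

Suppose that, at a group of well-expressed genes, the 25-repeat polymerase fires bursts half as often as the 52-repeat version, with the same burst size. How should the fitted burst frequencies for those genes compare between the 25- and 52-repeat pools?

Imagine that the libraries pass QC, the duplicates agree, and the pools look identical despite a real twofold effect. The step none of those checks can see is whether the engineered polymerase ever took over transcription. That depends on α-amanitin disabling endogenous RPB1 and killing cells without the resistant version. Replacement normally uses micrograms per millilitre, and uptake into U2OS is poor. Your 1 ng/ml is roughly a thousandfold or more too low, so I would expect little inhibition and essentially no selection.

That changes the meaning of cells without tag reads. After effective selection, they would mostly be expressing cells whose tag was missed by sparse 3′ sequencing, and keeping them would be sensible. Here, about 80% were never transfected and will remain healthy enough to pass both filters. The other 20% will still have working endogenous polymerase, and any unintegrated plasmid will have been diluted over six days.

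Even if that 20% switched completely to the engineered polymerase, the average burst frequency would be about 0.8 + 0.2 × 0.5, or 0.9 of the comparison pool. The negative binomial could read somewhat lower because it treats the mixture as extra burstiness, but complete switching is itself unrealistic at this dose. Keeping only tag-positive cells wouldn't rescue the comparison, because their endogenous polymerase is still active.

I would therefore expect nearly equal fitted frequencies, with a 25-to-52 ratio of roughly 0.9 to 1, and the true halving would be missed. Before booking, check whether ng/ml is a slip for μg/ml. Run a kill curve on untransfected U2OS over roughly 1–10 μg/ml, select until that control is dead, and expand the survivors. Then confirm that nearly all cells show Dendra2 or Halo ligand fluorescence and that endogenous RPB1 is depleted on a blot. At that point, including cells without tag reads is reasonable, and a ratio near 0.5 becomes plausible.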